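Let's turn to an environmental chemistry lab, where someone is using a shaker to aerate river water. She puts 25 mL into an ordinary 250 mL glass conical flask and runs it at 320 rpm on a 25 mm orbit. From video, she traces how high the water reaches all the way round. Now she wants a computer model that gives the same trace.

Which input deserves her afternoon? You might vote for contact angle, or surface tension, or a mesh fine enough to capture the water film. All of those matter surprisingly little. She should spend it drawing the wall.

Run your finger up a flask, and you feel no edge where the bottom becomes the side. Now draw a quarter circle and attach a cone. Your arc finishes vertical, your cone leans inward, and you have invented an edge. It is less than a millimetre out of place, so a static argument says to forget it. But water flows across it, and the calculated crest and tail can end up a centimetre and a half too low.

Here is the repair. Call the cone's lean from vertical α, the corner radius r and the greatest inner radius R. Keep turning until the arc covers 90° + α. Attach the cone there, at height r(1 + sin α) and radius R − r(1 − cos α).

We have little evidence on how large the error is at other fills and speeds, so she should try both drawings against her video. The giveaway is a low tail with a false shoulder, right at the height of the join.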